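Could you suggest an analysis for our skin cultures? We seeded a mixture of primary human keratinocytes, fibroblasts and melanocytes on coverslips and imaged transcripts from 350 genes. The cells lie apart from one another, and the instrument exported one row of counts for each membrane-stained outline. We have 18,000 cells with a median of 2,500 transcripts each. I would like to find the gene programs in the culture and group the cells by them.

Use the table as exported, with one cell per row, and extract the programs by independent component analysis (ICA).

A panel of this size causes difficulty when tissue is cut into cell-sized squares that catch only sparse fragments. A cell type's genes then seldom appear together, components can shrink to single genes, and wider squares are needed. Your rows are whole, separate cells with thousands of transcripts each, so related genes have ample opportunity to vary together. Spatial pooling would only mix cells that happened to settle near each other.

1. Inspect a sample of outlines, and remove debris, cells cut by the image edge and any outlines with two nuclei.
2. Normalize the counts with sctransform, retaining all 350 genes.
3. Run FastICA with more components than you expect programs. You can merge extras afterward, whereas asking for too few leaves programs combined.
4. Set each component's sign so that its most extreme weight is positive, and retain components with kurtosis above 3.
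5. Standardize the gene loadings within each component by subtracting their mean and dividing by their standard deviation. Genes with an absolute score of at least 3 define the program.
6. Name each program from those genes and the cells that carry it. Check that keratinocytes, fibroblasts and melanocytes each appear with several familiar markers.
7. Merge redundant components. Remove any that are uninterpretable, occur in only a few cells or follow technical features such as imaging tile borders.
8. Cluster the cells on the remaining component weights, and label each cluster by its strongest programs.

Because each observation is one cell, you can read these clusters directly as candidate cell types or states.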